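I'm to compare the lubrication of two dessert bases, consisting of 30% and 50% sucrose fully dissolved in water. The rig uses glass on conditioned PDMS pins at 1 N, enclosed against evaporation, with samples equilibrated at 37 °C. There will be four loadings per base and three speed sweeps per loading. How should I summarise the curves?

I'd be combining repeated passes over one specimen, and if the passes differ in kind, an effect peculiar to one will fade. A total bone scan can likewise miss poor healing at one skull surface amid unaffected bone. With thickened mayonnaise, each sweep meets a more worked emulsion, so pooling or dropping the first can disguise how much worse it initially lubricates than full-fat.

But that takes a sample that changes. Mine are Newtonian solutions, with no droplets to merge or network to break, and their temperature and concentration are fixed. Every sweep meets the same liquid.

I'll average the three sweeps within each loading at each speed, then plot the mean and standard deviation of the four loadings, giving one curve per base.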